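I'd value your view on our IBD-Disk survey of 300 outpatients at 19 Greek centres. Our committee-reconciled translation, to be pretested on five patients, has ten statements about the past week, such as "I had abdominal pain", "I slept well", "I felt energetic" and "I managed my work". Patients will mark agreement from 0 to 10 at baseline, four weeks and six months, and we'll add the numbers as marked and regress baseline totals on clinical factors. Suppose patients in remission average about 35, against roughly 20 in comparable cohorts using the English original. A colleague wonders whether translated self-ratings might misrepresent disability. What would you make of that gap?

Let's score an imaginary patient who is doing well. For "I had abdominal pain", she marks about 2. For "I slept well", "I felt energetic" and "I managed my work", she marks about 8 each. When we add the numbers as marked, her good health counts as disability. The English IBD-Disk words its items as problems or difficulties, so higher agreement always means worse, and simple addition depends on that.

How large is the effect? A total of 20 means roughly 2 per item. Flipping one item turns 2 into 8 and adds 6 points, so three flips give about 38. If those items really average 2.5, which is plausible for sleep, energy and work, we get exactly 35. We haven't seen the other six statements, but these three alone can explain the gap.

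Could subtler translation effects, or relying on one self-rating per domain, do it instead? The English version uses single self-ratings too, so that limitation is shared. Cultural or linguistic differences would need to add 1.5 points to every item on average. They may contribute a little, but we have no need to invoke so large a shift. A five-patient pretest could easily miss the reversal, because each sentence is perfectly understandable.

We should read the gap as most likely a scoring artefact, and it gives no good evidence that Greek patients are more disabled. Left uncorrected, it will also compress the difference between remission and active disease, distort the regression and mask improvement at follow-up. Before launch, we should check all ten items against the original and restore their problem-oriented wording. For responses already collected, we should score each positive item as 10 minus the mark, then redo the totals and regression. Remission scores should fall to around 20, although reversed positive wording is not perfectly equivalent to the original.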